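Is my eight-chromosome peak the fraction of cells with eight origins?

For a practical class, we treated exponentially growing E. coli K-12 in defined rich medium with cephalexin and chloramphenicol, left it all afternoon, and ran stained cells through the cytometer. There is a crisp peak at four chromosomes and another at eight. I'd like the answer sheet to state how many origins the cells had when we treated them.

The detail that matters is chloramphenicol. It blocks translation promptly but lets initiation continue longer than rifampicin does, so some four-origin cells finish with eight chromosomes, still in a crisp peak. Your eight fraction and your mean are upper bounds, and the mean could be about a quarter high.

Repeat with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, then average chromosome number across cells. Experience differs between labs, so have the class split one culture and compare both drugs, each with cephalexin.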